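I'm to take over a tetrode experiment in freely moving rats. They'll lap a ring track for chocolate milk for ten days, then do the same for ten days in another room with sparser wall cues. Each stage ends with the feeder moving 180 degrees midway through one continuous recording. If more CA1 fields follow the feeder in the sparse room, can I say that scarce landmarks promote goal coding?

Electrode drift between rooms needn't trouble me, since each cell is classified within one recording.

But my treatments come in a fixed sequence. A subject reaches the later one already educated by the earlier one, and whatever that education does gets charged to the treatment.

Sparse cues and second place in the sequence coincide here, so I might exaggerate what landmarks do. In head-fixed mice, a second belt with the same task can tilt CA1 toward the goal even after familiarity has caught up. Findings are few and vary across labs, and for free-running rats this is only a suspicion.

To settle it, I'll start half the rats in the sparse room, and compare cue conditions using first rooms only, recorded before anyone enters the other. Then I'll test second rooms on entry and after matched laps, keeping a few rats in their first room for equivalent retests. A rise that fades would suggest novelty. One that lasts in whichever room comes second, and is missing from the controls, would point to order.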